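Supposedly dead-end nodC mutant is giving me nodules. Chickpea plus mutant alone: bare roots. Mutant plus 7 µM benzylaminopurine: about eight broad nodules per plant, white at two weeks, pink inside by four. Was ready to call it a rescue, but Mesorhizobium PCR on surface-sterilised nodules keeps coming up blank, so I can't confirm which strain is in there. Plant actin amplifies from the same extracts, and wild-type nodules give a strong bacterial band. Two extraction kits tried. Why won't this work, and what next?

Your PCR is probably right, and these are empty pseudonodules. Cytokinin triggers nodule development without Nod factors, but doesn't normally restore infection. In chickpea, BAP alone at around your dose can give broad swellings that turn pink inside by three to four weeks. The pigment is unidentified, so don't take it as evidence of leghaemoglobin or bacteria. Your controls argue against extraction failure, so skip a third kit.

- Grow uninoculated plants with 7 µM BAP for four weeks, alongside solvent controls. The same pink structures would show that the mutant isn't needed.
- Meanwhile, section your pink nodules beside wild-type ones and stain with 0.05% toluidine blue at pH 4.4. Infected cells are large, with dark purple contents. Peripheral vascular bundles can occur in both types.
- Plate surface-sterilised, crushed nodules on yeast mannitol agar to catch sparse colonisation, and genotype any colonies at nodC.
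- Spike a little mutant DNA into a nodule extract to confirm that your primers detect it.

Only call it a rescue if you find cells infected by the mutant.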